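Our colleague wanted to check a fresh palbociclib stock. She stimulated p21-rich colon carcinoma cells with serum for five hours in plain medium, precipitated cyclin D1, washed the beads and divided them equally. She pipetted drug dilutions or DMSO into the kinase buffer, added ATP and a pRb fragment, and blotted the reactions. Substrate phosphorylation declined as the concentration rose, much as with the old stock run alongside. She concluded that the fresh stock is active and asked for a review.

Her conclusion is sound. A cyclin D1 precipitate can mislead when living, p21-rich cells receive palbociclib and the complexes are washed before the assay. Washing should remove the reversible inhibitor, and treatment apparently leaves active CDK4 in p21-free complexes that the cyclin antibody still collects. Activity and T172 phosphorylation can then persist on those beads, although both fall in a p21 precipitate and cellular pRb phosphorylation is suppressed.

Here, however, the drug went into the kinase buffer after the last wash. It was present while the enzyme worked, and every tube received the same complexes from cells that had never met it. There was no opportunity for washout or for redistribution inside cells. Less phosphorylated substrate therefore means direct inhibition.

She should finish in the usual way. Subtract the background from control antibody beads, divide each signal by the DMSO signal, and plot the result against concentration for both stocks. Keep ATP and DMSO constant and the reaction within its linear range. No p21 precipitation is needed to approve the stock.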